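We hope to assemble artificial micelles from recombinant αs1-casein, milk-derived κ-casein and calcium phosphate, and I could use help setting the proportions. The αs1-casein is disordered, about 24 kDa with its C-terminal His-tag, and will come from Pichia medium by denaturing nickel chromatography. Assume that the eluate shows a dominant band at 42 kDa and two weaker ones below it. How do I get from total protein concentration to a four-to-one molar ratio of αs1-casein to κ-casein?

Dividing by 24 kDa works only if the chains are complete, so most of your effort should go into confirming their two ends. A disordered protein from yeast can yield O-mannosylated fragments that run higher than the whole polypeptide should, and untagged fragments can persist through nickel purification in guanidine. Such pieces would distort your ratio and might lack regions needed for assembly.

1. Test the C-terminus. Probe reduced eluate for His and for αs1-casein, including a matched amount of tagged control. Suspect truncation wherever casein appears without the tag.
2. Test the N-terminus of all three bands, especially the dominant one. For sequencing, blot onto 0.2 µm PVDF for one hour at 100 V in 10 mM CAPS, pH 11, containing 10% ethanol. Be prepared for overlapping reads from different starts.
3. Estimate each chain's maximum mass as roughly 110 Da times the number of residues from its start to the construct's end.
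4. Concentrate some eluate and stain a gel for small fragments, which also contribute to total protein.
5. Check for sugar with a PAS stain and a jack bean α-mannosidase digest, using 0.45 units on about 2 µg of protein at 37 °C for 18 hours. Compare with undigested protein and enzyme alone. Faster migration supports mannosylation, but digested bands may remain diffuse and should not be used to assign length.
6. If the protein is cut, repeat the purification with protease inhibitors. If nothing changes, suspect cleavage before purification. A protease knockout is then something to try, with fresh sequencing of its product, because a familiar pattern can hide a new cleavage site.

Once you have a preparation made up of chains with the right start and the tag, measure its polypeptide concentration. Divide mg/mL by 24 to obtain millimolar αs1-casein, and add one mole of κ-casein for every four.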